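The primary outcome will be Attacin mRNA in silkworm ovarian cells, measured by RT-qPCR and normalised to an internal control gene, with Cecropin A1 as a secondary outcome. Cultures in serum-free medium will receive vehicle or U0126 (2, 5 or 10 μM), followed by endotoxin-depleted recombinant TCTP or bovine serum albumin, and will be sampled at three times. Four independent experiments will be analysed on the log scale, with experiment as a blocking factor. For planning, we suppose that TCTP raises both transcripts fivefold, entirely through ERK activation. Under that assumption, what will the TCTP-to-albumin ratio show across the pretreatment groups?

Let's write down what we are dividing: normalised transcript with TCTP over normalised transcript with albumin, at the same U0126 dose and sampling time. If U0126 lowers basal Attacin or shifts the control gene, it does so in both arms, and that cancels. To distort the ratio, the control gene would have to respond differently to TCTP and albumin. A twofold shift would matter, but nothing here suggests one, and raw Ct values at equal RNA input would reveal it.

What else differs between the arms? Recombinant TCTP could carry peptidoglycan despite endotoxin depletion, and silkworm cells can respond to that. This bears on attributing a real result to TCTP, but our planning assumption already assigns the induction to TCTP through ERK. Albumin could also bind some inhibitor, but at typical microgram-per-millilitre additions in serum-free medium, that should be minor.

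So we expect a ratio of about five with vehicle for both transcripts, falling towards one as U0126 rises. On the log2 scale, that is about 2.3 falling towards zero, appearing as a protein-by-pretreatment interaction at times when induction has developed. We would expect 10 μM to come closest to one, although the doses could look alike if 2 μM already blocks most ERK activation.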